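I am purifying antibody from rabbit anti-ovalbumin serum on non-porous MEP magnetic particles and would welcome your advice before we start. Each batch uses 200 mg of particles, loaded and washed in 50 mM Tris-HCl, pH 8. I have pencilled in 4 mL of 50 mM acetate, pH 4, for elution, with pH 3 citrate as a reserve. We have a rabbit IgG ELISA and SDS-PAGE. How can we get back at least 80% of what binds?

Change both the acetate concentration and the volume. You would be eluting at 50 mg/mL of particles, and even at 20 mg/mL your buffer may recover less than a fifth. Dilute citrate at lower pH is unlikely to fix that.

1. Make 0.5 M acetate using about 0.42 M acetic acid and 0.08 M sodium acetate, and trim it to pH 4.
2. Disperse the batch thoroughly in 10 mL and mix for ten minutes. Expect around three quarters to come off, with contaminants making up perhaps a quarter of the eluted protein.
3. Repeat with fresh buffer, which should bring the total to about nine tenths.
4. Calculate release from the ELISA as eluted/(feed − unbound − washes), and inspect albumin on a gel. Total protein would flatter the result.

This has not worked equally well in every laboratory, so first try strengths from 0.05 to 1 M on small portions at the same loading and 20 mg/mL. Settle on the lowest that reaches 80% over two elutions, since purity falls as strength rises.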